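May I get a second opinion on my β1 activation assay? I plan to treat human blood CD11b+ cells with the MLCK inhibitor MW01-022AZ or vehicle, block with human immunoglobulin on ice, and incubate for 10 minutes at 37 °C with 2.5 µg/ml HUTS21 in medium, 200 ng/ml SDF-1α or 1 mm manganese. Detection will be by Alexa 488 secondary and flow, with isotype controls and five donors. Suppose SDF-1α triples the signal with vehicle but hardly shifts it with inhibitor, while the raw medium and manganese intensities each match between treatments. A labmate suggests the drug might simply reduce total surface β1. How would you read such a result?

The matching raw manganese intensities are what I'd look at first. HUTS21 recognises an epitope exposed on active β1, so its signal depends on both how much integrin is on the surface and what fraction is active. That makes your labmate's question reasonable. Manganese, though, activates integrins from outside, bypassing chemokine signalling, so that signal gives you a working measure of the surface pool available for activation.

How much β1 would have to disappear? If SDF-1α still activated the usual fraction, bringing a threefold signal down to around baseline would require losing roughly two thirds of it. The manganese signal should then fall substantially, and the specific signal in medium should fall too. Neither does, and because you're comparing raw intensities, normalisation can't be hiding the loss. Besides, cells that simply had fewer integrins would still show roughly a tripling over their own lower baseline, once isotype background was subtracted. Yours start from the same baseline and barely respond.

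A small change in surface β1 could hide within the scatter, but it would be nowhere near enough to erase that response. A conformation-independent β1 antibody would show abundance directly, though you don't need it to reject this explanation. The manganese result also tells you that the treated cells' integrins can still adopt the active conformation and that the drug isn't preventing HUTS21 binding or detection.

With that pattern holding in paired comparisons across your five donors, I'd conclude that the inhibitor blocks SDF-1α-induced inside-out activation of β1 while leaving the activatable surface pool intact. That is what you'd expect if MLCK acts between the chemokine receptor and the integrin.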